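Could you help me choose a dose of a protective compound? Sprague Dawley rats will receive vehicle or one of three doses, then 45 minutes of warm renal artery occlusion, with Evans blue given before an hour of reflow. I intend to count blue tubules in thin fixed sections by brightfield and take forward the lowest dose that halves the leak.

Leaked Evans blue does not show by brightfield in thin fixed sections of these kidneys, however blue the organ looks. Your vehicle group would score near zero, leaving nothing to halve.

Immunostain for albumin instead, with peroxidase quenched and with no-primary and chromogen-only controls on injured tissue. In each zone, calculate the percentage of tubules with stained lumens or diffuse cytoplasmic staining, leaving out vessels and small absorption droplets. Let the dye document gross leak and where blood returned, and choose your dose by comparing each group's albumin score with vehicle.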